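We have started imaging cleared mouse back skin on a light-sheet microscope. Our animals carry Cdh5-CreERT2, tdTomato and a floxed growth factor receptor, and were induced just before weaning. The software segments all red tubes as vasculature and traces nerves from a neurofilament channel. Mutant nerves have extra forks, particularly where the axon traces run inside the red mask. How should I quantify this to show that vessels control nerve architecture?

Axons running inside a red tube suggest that the tube is perineurium. This nerve sheath expresses enough Cdh5 (VE-cadherin) to recombine with your driver, and receptor loss there can alter branching. Your vessel mask may therefore contain mutant nerve sheaths, an ambiguity that Cre-negative and Cre-only controls cannot resolve.

1. Remap the label under your own tamoxifen regimen, since age and dose may change it. Stain thick sections for CD31, neurofilament and S100β, and inspect single confocal planes. Perineurium is a CD31-negative tube around axons and Schwann cells. Concentrate on bundles of more than five fibers, since the thinnest seldom have a VE-cadherin-positive sheath. Rebuild the vessel mask from CD31, because neither shape nor VE-cadherin identifies a vessel.

2. Sort on tdTomato, as CD31 selection would discard the cells in question. Find those expressing Krt19, Slc2a1, Itgb4 and Perp without Pecam1, and test whether they express the receptor and lose it after induction. Check labeled Schwann and mural cells too. If the non-endothelial populations never express it or retain it, the concern recedes.

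3. Otherwise, do the experiment that matters most, and delete with Krt19-CreERT, which reaches perineurium but spares skin vessels. Labeling is sparse, so count branch points per reporter-positive nerve structure in mutants and reporter-bearing controls, using coded volumes. Match hair cycle stages, because nerves remodel with the cycle, and check follicle morphology and cycling, because follicles also recombine. Extra forks would support a perineurial role, whereas their absence could reflect too little deletion. A vascular claim needs a driver verified to spare perineurium.

4. Meanwhile, report that the receptor is required in Cdh5-expressing cells, including endothelium and perineurium, whose contributions remain unresolved.

Evidence for perineurial control of branching is thin and concerns one receptor, Alk1. Step 3 tests whether yours acts there, and in which direction.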